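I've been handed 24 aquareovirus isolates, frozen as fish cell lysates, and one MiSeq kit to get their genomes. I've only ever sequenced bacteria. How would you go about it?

I would enrich the particles, make randomly amplified cDNA, and pool all 24 on one run. The genome is about 24 kb of double-stranded RNA in 11 segments, so you have ample capacity, and the main challenge is removing fish RNA.

Clarify 0.5 to 1 ml of lysate at 3,000 g for 10 minutes, then treat with Benzonase and 2 mM magnesium for an hour at 37°C. Mix with about 100 µl of washed Capto Core 700 for 30 to 45 minutes, keep the liquid, and repeat. Extract with TRIzol LS, using glycogen instead of carrier RNA. The resin only traps small material, so ribosomal RNA that survives the nuclease can still dominate. Plan to deplete it before reverse transcription, using RNase H and probes matching your fish species, then DNase I and a bead cleanup.

Heat the RNA with tagged random primers at 95°C for five minutes and snap-cool, because undenatured duplexes barely reverse transcribe. Follow a published sequence-independent single-primer amplification (SISPA) protocol through reverse transcription, Klenow second-strand synthesis and about 25 to 30 PCR cycles, then use your usual Nextera prep. Aim for at least 200,000 read pairs each, trim the tags and assemble de novo with SPAdes. Segment ends may need RACE.

If your lysates give visible genome bands on a gel, a cheaper enrichment is to precipitate single-stranded RNA from total RNA with 2 M lithium chloride overnight and recover the supernatant.

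With only one kit, first take two isolates and a blank through the prep, checking viral enrichment by RT-qPCR. The gain from depletion in fish cells is uncertain, so compare virus and host rRNA with and without it. Regrow any weak isolates before pooling.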